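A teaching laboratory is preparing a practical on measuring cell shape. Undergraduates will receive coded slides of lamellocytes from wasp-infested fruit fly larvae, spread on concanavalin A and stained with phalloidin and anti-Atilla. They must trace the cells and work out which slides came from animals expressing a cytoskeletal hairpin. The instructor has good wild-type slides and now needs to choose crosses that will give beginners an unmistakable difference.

**1. Which driver should the instructor use, and why?**

She should use Tep4-Gal4. Although best known from progenitors, it also works in lamellocytes, where it is stronger than atilla-Gal4. These cells form in about two days, so a marker driver that starts during differentiation leaves little time for old protein to decay. That timing benefit is plausible but has not been tested separately. HmlΔ-Gal4 is unsuitable because lamellocytes switch it off.

**2. Which hairpins will give slides that students can tell apart?**

She should pair luciferase RNAi with frl, Rac2 or Cdc42 RNAi. Any of those three produces star-shaped lamellocytes, whose long outlines lower circularity, calculated as 4π × area / perimeter². The textbook choices, WAVE and Arp2/3, deform plasmatocytes when lost but would leave these cells looking like the controls.

**3. How can she confirm knockdown before the class?**

She can stain a spare frl RNAi slide for Frl. Atilla-positive cells should be nearly dark. Adjacent plasmatocytes should retain the protein, showing that the stain worked.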